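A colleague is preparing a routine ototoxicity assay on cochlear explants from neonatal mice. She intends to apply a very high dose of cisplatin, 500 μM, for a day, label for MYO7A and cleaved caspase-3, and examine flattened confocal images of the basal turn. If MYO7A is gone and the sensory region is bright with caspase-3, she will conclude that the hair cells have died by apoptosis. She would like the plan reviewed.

An image of MYO7A records where antibody finds its target, and a flattened stack adds together signal from every cell layer. Both features would mislead her. In these explants, a day at 500 μM leaves nearly all hair cells present, with normal nuclei and no cleaved caspase-3, but with MYO7A that is barely detectable. Meanwhile the supporting cells become strongly caspase-3-positive. She should expect the very picture she describes, with little hair cell loss behind it.

The essential revision is to identify hair cells by phalloidin and count those with intact nuclei, dropping the requirement for MYO7A. The revised procedure runs as follows.

She needs at least four organs for each condition, untreated controls among them, and a parallel treated set that spends another 24 h without drug. Fixation is 25 min in 3% formaldehyde, followed by a 1 h block in PBS containing 1% BSA, 3% donkey serum and 0.2% saponin. The primaries, anti-MYO7A at 1:100 and anti-cleaved caspase-3 at 1:200, go on overnight. Secondaries at 1:100 go on with 0.25 μM phalloidin for 1–3 h, and Hoechst comes last.

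At the confocal she should save complete stacks and include a high-gain MYO7A acquisition. In each organ she should mark off 100 μm of basal turn, locate the hair cells in the phalloidin channel, and check each nucleus. Side views will show which layer holds the caspase-3. In the washout set, she should expect the cells to persist and regain almost all their staining.

These counts establish that the cells are present, without showing that they function or last beyond that extra day. I recommend that she run the revised assay, report the structural count relative to untreated controls as hair cell survival, and describe MYO7A fading and supporting cell caspase-3 as separate observations.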